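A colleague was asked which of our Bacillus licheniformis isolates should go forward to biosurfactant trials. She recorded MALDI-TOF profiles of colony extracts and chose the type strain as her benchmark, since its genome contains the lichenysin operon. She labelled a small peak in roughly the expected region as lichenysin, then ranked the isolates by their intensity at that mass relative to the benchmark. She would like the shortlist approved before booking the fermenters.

Verify the benchmark peak against a known lichenysin producer before ranking anything. The type strain can lack detectable lichenysin despite having the operon, so this shortlist may rest on an unrelated ion. Grow both strains together with the isolates in separate cultures, measure surface extracts and supernatants separately, and include medium blanks. Accept the label only where mass and fragmentation match the producer's. If the benchmark stays negative across media, times and fractions while the producer works, confirm its identity by protein fingerprinting, record lichenysin as undetected, and rank against the producer.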